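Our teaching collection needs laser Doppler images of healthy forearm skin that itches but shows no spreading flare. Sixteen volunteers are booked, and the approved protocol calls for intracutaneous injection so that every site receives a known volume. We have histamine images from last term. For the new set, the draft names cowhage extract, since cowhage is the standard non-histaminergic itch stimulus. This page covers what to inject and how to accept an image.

1. Replace the extract with β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Both largely spare the mechano-insensitive C-fibres that drive flare. Cowhage is nearly flare-free only on spicules. Injected, it dilates roughly ten times the area, probably by reaching deeper endings.
2. Keep BAM8-22 this dilute. It can release mast-cell histamine, but at this dose you should expect at most a small local redness.
3. Inject 50 µL at separate volar sites, at least 10 minutes apart. Include vehicle and histamine sites to show what absent and present flare look like.
4. Scan at baseline, 1.5 and 3.5 minutes. Multiply the number of pixels exceeding baseline noise by the pixel area, and keep the larger result.
5. Collect separate 0–10 itch and pain ratings every 10 seconds for 6 minutes, because an image cannot show that the site itched.
6. Review images with peak itch below 1 or an area above about 1 cm², which local responses can slightly exceed. The supporting evidence is limited, so pilot each agent and check that threshold against your controls.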